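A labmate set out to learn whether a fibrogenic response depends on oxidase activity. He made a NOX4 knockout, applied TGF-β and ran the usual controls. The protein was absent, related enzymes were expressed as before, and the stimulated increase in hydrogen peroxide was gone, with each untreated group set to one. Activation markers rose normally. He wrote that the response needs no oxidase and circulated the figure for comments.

Both untreated bars equal one, so the figure cannot show which genotype makes more peroxide. That matters because knocking out NOX4 can abolish the stimulated increase yet leave basal output above normal. NOX1 can supply it with no gain in expression, while p22phox, a subunit common to NOX1–4, goes up. Nearly all of the response's oxidase dependence could be hidden.

The most important repair is to restore the units. He should run Amplex Red on control and knockout cultures after 24 hours with or without 2 ng/mL TGF-β1, then compare all four values of H₂O₂/(mg protein × hours). A knockout that stays low is depleted. One that stays high probably has another source.

To find it, he should survey all other NOX and DUOX enzymes along with CYBA (p22phox), NOXO1, NOXA1, RAC1 and the partners of NOX2, and verify changes by immunoblot. Steady expression rules out no detectable isoform.

Diphenyleneiodonium, initially around 2.5 µM, provides a quick test in the knockout. Reduced peroxide at 24 hours and reduced markers at 48 hours implicate a remaining oxidase. Since it also inhibits other flavoproteins, viability checks and genetic confirmation are necessary.

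That confirmation is siRNA against the candidate in the knockout, which must lower both readouts. Transient silencing comes first because stable NOX4/NOX1 double knockouts can fail, for unclear reasons. Single and paired knockdowns in unedited cells and another line then show whether the redundancy exists without editing.

If everything agrees, he can call the isoforms redundant. For now, he has shown only that removing one did not stop the response. Independence would require activation despite proven suppression of output.

Laboratories disagree, the baseline evidence rests on one stellate line, and some fibroblasts do need NOX4 itself, so he must check his own system. A causal role for p22phox also remains hypothetical until he tests it by restoring control levels.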